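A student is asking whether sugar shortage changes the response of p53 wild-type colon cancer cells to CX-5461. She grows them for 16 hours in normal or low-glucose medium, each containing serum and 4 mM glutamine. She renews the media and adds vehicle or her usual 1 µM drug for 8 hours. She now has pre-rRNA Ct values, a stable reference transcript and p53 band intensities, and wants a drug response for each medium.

Start with what generates the signals. Inhibiting polymerase I depletes pre-rRNA, leaving uL5 and uL18 unassembled and free to inhibit MDM2, so p53 accumulates. This chain can fail at its first link when glutamine is scarce, because 1 µM may no longer deplete the precursor. Her cells had 4 mM glutamine, renewed at dosing, and glucose withdrawal alone is not known to cause that resistance. She can analyse her usual dose in the ordinary way.

With efficient amplification, each PCR cycle doubles the product, so starting abundance is proportional to 2^(−Ct). Dividing by the reference cancels differences in input, which corresponds to

ΔCt = Ct(pre-rRNA) − Ct(reference).

The medium may shift the baseline, so she subtracts the vehicle value from that same medium:

ΔΔCt = ΔCt(drug) − ΔCt(vehicle).

The fraction of precursor remaining is therefore 2^(−ΔΔCt).

Within a blot's linear range, intensity is proportional to protein. The p53 response is thus the loading-corrected drug signal divided by its matching vehicle signal. She should report both ratios and compare their logarithms between glucose levels across biological replicates.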